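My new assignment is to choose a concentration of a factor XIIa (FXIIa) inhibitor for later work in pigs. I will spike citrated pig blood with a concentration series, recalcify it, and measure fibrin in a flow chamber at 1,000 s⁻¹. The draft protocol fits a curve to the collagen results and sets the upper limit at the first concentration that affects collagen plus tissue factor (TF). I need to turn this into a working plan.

The most important change is to plan a concentration curve on collagen/TF and stop using that surface to set the upper limit. In recalcified human blood at this shear, FXIIa helps drive fibrin formation even on immobilised TF. Corn trypsin inhibitor (CTI) removes more fibrin there, in absolute terms, than on collagen alone, where there is barely any to remove. If pig blood behaves similarly, the draft would fit a curve to noise and cap the concentration just as the drug began to show its intended effect.

That evidence is from human blood and CTI, and even there labs do not all agree. For pigs and our compound, it gives me a starting design to test.

First, I'll lay down pairs of 2 µL collagen I spots at 50 µg/mL, with 500 pM TF over the downstream member.

Second, I'll confirm that CTI prolongs contact-triggered clotting in pig plasma, since a weak blocker would make the pilot uninformative.

Third, I'll collect blood from about three pigs into citrate with and without CTI, starting at 40 µg/mL. After duplicate eight-minute perfusions, I'll see whether the fibrin lost on TF exceeds that lost on collagen by more than my repeat runs differ.

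Fourth, I'll put each concentration of our compound into the collection tubes, matching CTI's timing. Each animal will also supply untreated blood and references with CTI, 1 µM inactivated factor VIIa, and the two together.

Finally, I'll plot absolute fibrin reduction against concentration, with untreated baselines shown. Selectivity can be judged separately with purified proteases, since a fall on TF cannot settle it.

Unless the pig pilot contradicts the human pattern, I will choose the working concentration from the collagen/TF curve.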